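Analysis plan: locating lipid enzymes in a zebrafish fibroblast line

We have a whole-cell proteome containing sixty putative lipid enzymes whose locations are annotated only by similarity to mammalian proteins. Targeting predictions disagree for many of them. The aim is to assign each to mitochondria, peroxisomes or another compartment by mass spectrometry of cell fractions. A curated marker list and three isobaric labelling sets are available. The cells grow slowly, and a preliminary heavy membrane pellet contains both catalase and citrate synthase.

Rationale. We will profile proteins across finely stepped differential centrifugation. A mixed pellet might seem to demand a density gradient, but two organelles can share every pellet and still have distinct profiles. Sedimentation rate is proportional to diameter² × (particle density − medium density), so doubling diameter quadruples it, other things being equal. This is probably why stepped pelleting can resolve mitochondria from peroxisomes better than equilibrium banding in 8–18% iodixanol. It also needs roughly a quarter of the cells.

Preparation. Cells will be gently homogenised in isotonic sucrose without detergent and cleared at 200 × g. Nine spins of increasing force, ending near 120,000 × g, will provide nine pellets and a final supernatant. We do not need to distinguish chromatin, so it will not be prepared separately.

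Pilot. Support for this choice comes from limited work in human cells, and iodixanol behaves differently between laboratories. Mouse liver peroxisomes, for example, band well apart from mitochondria, on the dense side, when pelleting precedes a denser gradient. We will therefore blot all pilot fractions for both organelles before committing labels.

Quantification. Each of three replicates will occupy one multiplex. Every protein's ten intensities will be divided by their sum.

Resolution. We will examine principal components beyond the first two. For each compartment pair, the mean Euclidean distance between full marker profiles will be divided by each set's mean internal distance, with values near one indicating overlap. We expect most difficulty with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. We will also check whether endosomal markers track peroxisomes.

Assignment. Unresolved classes will be merged before classifier training, and cross-validated marker F1 scores will be reported. Because perhaps only 35–40% of proteins will receive a confident single location, some candidates may remain unassigned.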